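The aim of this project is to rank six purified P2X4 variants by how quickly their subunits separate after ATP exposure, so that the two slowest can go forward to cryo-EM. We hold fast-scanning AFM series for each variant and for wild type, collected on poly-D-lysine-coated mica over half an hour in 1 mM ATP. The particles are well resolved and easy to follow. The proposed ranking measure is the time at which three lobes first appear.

Series like these arise from receptors held tightly by a positive coating, so their timing reflects the surface as well as the protein. Polylysine may restrict subunits or sequester ATP, stretching a response of seconds into minutes. Ranking these series could therefore select the variants that stick hardest. We will base the ranking on new recordings of weakly adsorbed receptors.

1. We will treat freshly cleaved, uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature.
2. We will rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl, omitting calcium because it can suppress the wider separation.
3. Protein will adsorb for about 30 minutes before a gentle rinse, with dilution adjusted to leave at least ten separate particles per field.
4. We will add 200 µM caged ATP, protected from light, having calibrated the photolysis yield.
5. After a baseline, we will uncage while scanning at two frames per second, going faster only if noise allows.
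6. Movement is expected. We will locate particles in each frame, align them, and average about ten at each matched time after uncaging. Variants will be ranked by when lobes appear in these averages.

We will inspect single particles and unsymmetrized averages, without selecting for lobed shapes, and confirm that each receptor's lobes travel together. Controls will include UV alone, reversal on ATP washout, and receptors in a supported bilayer. If particles detach, the whole ranking will move to bilayers. If wild type still needs minutes, we will revisit the surface before increasing ATP.

The cause of the slowing is unsettled, because surface effects have not been separated from pH and ATP delivery. We will check wild type on both surfaces with those conditions matched. The final ranking will describe lobe separation, which alone cannot establish pore dilation.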